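A control that omits a reagent altogether cannot say which of the reagent's properties produced an effect. Phosphatases, for instance, are profiled by how much they reduce antibody staining of phosphate-bearing peptides, relative to buffer. Yet a mutant incapable of catalysis can also fade many spots. The cause is unresolved, but plainly adding an enzyme preparation does more than add its reaction.

**An example from insect nutrition**

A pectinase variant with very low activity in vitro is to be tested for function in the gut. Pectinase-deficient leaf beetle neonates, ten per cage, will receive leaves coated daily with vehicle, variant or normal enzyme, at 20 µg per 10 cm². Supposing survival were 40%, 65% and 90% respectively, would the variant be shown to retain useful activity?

Vehicle, like the array's buffer, lacks both molecule and reaction, so their effects are merged. Extra survivors, like faded spots, need not mean that the enzyme under test catalysed anything. A useless variant could be reported as half functional.

In these larvae, that much surface protein gives intermediate survival even when boiled, probably because it is edible without opening cell walls. The result therefore cannot establish activity. Add equal masses of fully inactivated variant and serum albumin, expect both to exceed vehicle, and size the groups for the small gap that may remain. Only survival above those controls supports catalysis by the variant.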